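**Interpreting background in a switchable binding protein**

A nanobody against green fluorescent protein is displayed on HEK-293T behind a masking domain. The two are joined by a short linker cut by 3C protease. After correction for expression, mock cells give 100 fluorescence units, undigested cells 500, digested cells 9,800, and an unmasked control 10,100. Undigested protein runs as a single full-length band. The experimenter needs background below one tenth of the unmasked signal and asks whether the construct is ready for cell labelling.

Blaming this background on the host would cost weeks of needless gene editing. That concern belongs to linkers that matrix metalloproteinases (MMPs) cut readily. HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can unmask such constructs nearly completely. In that setting, marimastat gives only partial protection, and deleting the five genes is the route to full masking. Evidence for this is limited and varies among laboratories, so anyone using an MMP linker should check it against a length-matched 3C version.

Here the linker already requires 3C, which the cells do not make, and the intact band agrees with that. The ordinary calculation therefore applies. Subtract the mock signal and express each sample as a fraction of the unmasked control. Leak is (500 − 100)/(10,100 − 100), or 4%, and recovery is (9,800 − 100)/(10,100 − 100), or 97%.

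The small background can be read as imperfect covering by the mask. It meets the requirement, so labelling can proceed in ordinary HEK-293T without an inhibitor.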